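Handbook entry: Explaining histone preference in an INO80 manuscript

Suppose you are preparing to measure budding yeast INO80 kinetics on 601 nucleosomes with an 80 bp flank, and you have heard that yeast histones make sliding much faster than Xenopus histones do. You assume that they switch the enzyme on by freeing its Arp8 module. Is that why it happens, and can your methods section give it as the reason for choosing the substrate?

1. Expect the speed difference. It is roughly fiftyfold at 10°C, with yeast H2A–H2B and yeast H3 each contributing about sevenfold. Yeast nucleosomes are also faster at 30°C.
2. Present your mechanism as one possibility. On yeast nucleosomes, ADP/BeFx closes the ATPase lobes and leaves most particles without Arp8 density, while the Xenopus complex looks unchanged. This fits an activated state with a mobile Arp8 module, but yeast nucleosomes might instead be easier for any remodeler to move. Faster INO80 gels cannot distinguish those explanations.
3. Build with yeast H2A, H2B and H3 from the outset, because the choice is right under either explanation. Xenopus H4 is acceptable, as it leaves rates within twofold of fully yeast nucleosomes.
4. Measure at 10°C with 40 nM enzyme and 10 nM nucleosomes, since a 30°C reaction would be almost over in seconds.
5. In the methods section, justify the choice by saying that yeast histones are the enzyme's natural substrate and that Xenopus histones underestimate its rate.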